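In Hi-C from late Drosophila melanogaster embryos, contacts decay more slowly along the single male X than along the paired autosomes. Its log-log slope is about 0.1 less negative over roughly 50–400 kb, while the female X shows no shift. Lower coverage is not the cause. If you match coverage and credit the remaining difference to dosage compensation, you risk mistaking an effect of lost homolog pairing for gene regulation.

Lost pairing is a likely contributor. In polymer simulations with chromatin states held fixed, unpairing the X makes decay shallower in every state, possibly because a lone fibre is more flexible. In embryos, the male X is likewise shallower than the female X even in inactive chromatin. However, active chromatin decays more slowly even when paired, and dosage compensation could still explain much or all of the shift.

Matching coverage is enough when you only need to exclude a depth artefact. Regions that are equally paired or both unpaired need no pairing control, but should still be matched for chromatin state. For the male fly X in late embryos or clone-8 cells, expect the shift and account for pairing. The shift is inconsistent in male S2 cells, which are tetraploid, rearranged and carry two Xs. It is not established for hemizygous autosomal intervals or other species with somatic pairing, so there, use the following comparison as a check.

Downsample raw reads to equal coverage. One way to measure slopes is then to balance each chromosome separately without its first two diagonals, take the median signal P at each separation s in 25 kb bins, and fit log P = a + b log s over 50–375 kb. Compare the single-copy region with paired regions and with the same region in two-copy controls, treating active and inactive chromatin separately. If neither state differs beyond replicate variation, proceed as usual. If only active chromatin shifts, investigate activity first. If both shift, keep pairing as a candidate.

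One way to explore its contribution is to simulate the same polymer with and without tethers between homologs, letting the chains refold. Do not subtract the simulated shift from your data as a correction, because that could erase a real effect of compensation.

Whenever you compare unpaired with paired chromatin, treat pairing as a variable separate from coverage. Compare slopes state by state, and assign a cause to a shared shift only after perturbing pairing or compensation on its own.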